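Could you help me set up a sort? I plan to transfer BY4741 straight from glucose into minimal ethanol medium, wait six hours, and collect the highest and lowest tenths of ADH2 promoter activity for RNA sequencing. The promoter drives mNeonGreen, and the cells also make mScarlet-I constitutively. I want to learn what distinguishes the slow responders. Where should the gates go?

The direct jump from glucose to minimal ethanol is what matters here. After that transfer, mNeonGreen fades unevenly even under a constitutive promoter, whereas mScarlet-I holds up. A sorter sees this just as an analyser does, so a low green/red gate can collect cells whose ADH2 activity is perfectly ordinary. You would then sequence them as slow responders.

1. Put mScarlet-I under the ADH2 promoter in a strain without the red reference.
2. Confirm that the new construct responds to a known derepressing condition, since replacing the fluorophore can change its behaviour.
3. Shift three cultures expressing both proteins from matching constitutive promoters, alongside identically washed glucose controls. Read them beforehand and at 4 and 8 hours. Red must still track size for the sort to go ahead.
4. Gate singlets and define red height divided by forward-scatter height. Size stands in for constitutive expression.

This normalisation has seen real use, although without an accuracy test against two colours. It keeps green out of your selection, so collect the top and bottom tenths of red/FSC-H.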